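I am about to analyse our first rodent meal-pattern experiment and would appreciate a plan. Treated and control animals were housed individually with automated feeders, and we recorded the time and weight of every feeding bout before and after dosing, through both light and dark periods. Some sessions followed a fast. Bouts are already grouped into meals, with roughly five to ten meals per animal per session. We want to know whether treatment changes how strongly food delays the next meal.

The key is to relate each interval to estimated gut fullness. Animals often eat again before emptying, so meal size misses food already present. Dividing interval by meal size also confounds baseline waiting with food-dependent delay, tending to exaggerate satiety after small meals. Keeping only first meals wastes most of your data.

1. Reconstruct fullness in grams, assuming dx/dt = −k√x between bouts. Start at zero after a fast or long pause, include the predose records, and iterate for each animal:

   x_start[i] = max(0, √x_end[i−1] − k × gap/2)²

   x_end[i] = x_start[i] + grams[i]

   The gap is the time since eating last stopped.

2. Use the same k for all groups. If x₀ grams clear in time T, then k = 2√x₀/T. Otherwise, select the value that best predicts held-out control intervals. Repeat everything at 0.5 and 1.5 times that value.

3. Match every complete intermeal interval to fullness at the end of the preceding meal. Analyse light and dark, and fasted and fed, separately, because these differences can exceed treatment effects. Let fullness carry across lighting changes.

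4. Fit `interval ~ fullness * group + (1 | animal)`, with random slopes if estimable. The intercept estimates baseline waiting, and the slope estimates added delay per gram. Compare slopes and predicted intervals at equal fullness.

5. Overlay a moving average to check the line, and compare prediction errors with the ratio's. Expect considerable scatter and weaker dependence at night. In freely fed, light-phase rats, average intervals should roughly follow 2√x/k.

6. Examine meal termination separately, using logistic regression of whether each bout ends the meal on fullness. A treatment can shorten meals while barely changing intervals.

Support is strongest for freely fed rats on one chow in the light phase, and only exploratory for mice, so take step 5 seriously. Persistently slower emptying can resemble greater sensitivity to fullness, and distinguishing them requires an independent emptying measurement.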